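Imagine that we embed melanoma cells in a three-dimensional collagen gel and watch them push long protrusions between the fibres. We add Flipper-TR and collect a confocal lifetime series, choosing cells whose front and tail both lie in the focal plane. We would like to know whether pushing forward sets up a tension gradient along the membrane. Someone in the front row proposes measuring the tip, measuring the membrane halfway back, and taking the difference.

Before accepting that difference, ask what an edge reads when it isn't pushing. On coated glass, the last micrometre or two of basal membrane has a raised lifetime even during retraction or actin arrest. A tip-minus-body measurement can therefore enlarge a gradient, or imitate one. Whether this rim appears inside collagen is an open question, so we look for it.

Sort the edges into advancing and withdrawing, with a cutoff of 0.2 µm/min. Step back from each edge, and at every distance multiply the membrane pixels' arrival times by their photon counts, add them up, and divide by the total count.

Now compare the shapes. A rim is over within a few micrometres, whereas the protrusion gradient in polarized cells on glass carries on for more than ten. If you see no rim, keep the tip. If both curves keep descending, try actin-arrested cells for comparison. And if both have a rim but only the advancing curve continues down, measure past it, starting with a line through roughly 3–10 µm and moving those limits to suit your curves.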